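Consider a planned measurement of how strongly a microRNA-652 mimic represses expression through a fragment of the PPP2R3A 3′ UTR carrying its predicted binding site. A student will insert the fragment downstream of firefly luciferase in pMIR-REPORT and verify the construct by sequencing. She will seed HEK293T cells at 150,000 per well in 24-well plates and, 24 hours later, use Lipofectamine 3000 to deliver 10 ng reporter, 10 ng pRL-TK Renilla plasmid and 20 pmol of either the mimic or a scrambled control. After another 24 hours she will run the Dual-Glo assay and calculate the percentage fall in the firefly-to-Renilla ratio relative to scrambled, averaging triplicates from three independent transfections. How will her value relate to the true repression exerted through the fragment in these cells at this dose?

The compared wells receive the same plasmids, lipid and amount of RNA, so they differ essentially in the small RNA's sequence. Renilla corrects for delivery and cell number, while the scrambled control matches the general burden of transfection and, approximately, competition for Argonaute. At roughly 40 nM, the mimic is at an ordinary dose.

Sequence-specific action outside the insert would not cancel. The mimic could bind elsewhere in either luciferase transcript, or indirectly affect the CMV and TK promoters unequally. However, chance seed matches in coding sequence usually repress weakly because ribosomes displace the complex, and broad expression changes over 24 hours should largely divide out. As a rough illustration, an extra 5% fall in the ratio would turn a true 40% repression into 43%. Seriously distorting such a result would take a strong stray site or a marked promoter effect, and nothing described suggests either.

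Her value should therefore approximate the true repression through the fragment at this dose, probably within roughly ten percentage points, with a very small fall being correspondingly less convincing. Testing the empty vector with both RNAs would measure any residual bias, and a seed mutant would be needed to assign the effect to the predicted site itself.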